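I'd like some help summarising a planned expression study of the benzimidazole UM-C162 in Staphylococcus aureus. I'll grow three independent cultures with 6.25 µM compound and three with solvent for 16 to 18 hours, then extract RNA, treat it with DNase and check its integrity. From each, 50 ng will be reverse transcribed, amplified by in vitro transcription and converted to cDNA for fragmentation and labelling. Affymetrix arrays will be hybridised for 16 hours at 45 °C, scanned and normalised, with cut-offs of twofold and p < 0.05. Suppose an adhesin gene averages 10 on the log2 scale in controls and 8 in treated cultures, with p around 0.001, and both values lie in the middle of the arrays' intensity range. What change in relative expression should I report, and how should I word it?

I'll start with the arithmetic. Treated minus control is 8 − 10 = −2 on the log2 scale, so the ratio is one quarter. That clears both the twofold and p < 0.05 cut-offs.

Could the processing have manufactured that difference? Amplification and hybridisation favour some sequences over others, but I am comparing the same transcript on the same probes, with equal RNA inputs and the same protocol, so those biases should largely cancel. They would have to differ fourfold between groups, consistently across independent cultures, which is unlikely with intact RNA. Both signals are mid-range, away from background and saturation, and any remaining compression would tend to understate the change. Normalisation could mislead if much of the transcriptome shifted together, but nothing here suggests a shift approaching fourfold, and describing expression as relative matches what was measured.

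I also wonder about growth phase, because S. aureus adhesin expression varies with it. After 16 to 18 hours, both groups are probably in stationary phase, and it would take a substantial growth delay to separate them. I have no indication of one at this dose. Even then, the transcript difference would be real, and only its explanation would change, so I would avoid claiming that the compound acts directly on the gene.

I would report a fourfold decrease, worded like this: "After 16 to 18 hours with 6.25 µM UM-C162, the relative abundance of the adhesin transcript was approximately fourfold lower than in solvent controls (log2 fold change −2; about 25% of the control level; p ≈ 0.001; three independent cultures per group)." I would state whether that p-value is adjusted, and keep the claim to transcript abundance, since protein levels and adhesion were not measured.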